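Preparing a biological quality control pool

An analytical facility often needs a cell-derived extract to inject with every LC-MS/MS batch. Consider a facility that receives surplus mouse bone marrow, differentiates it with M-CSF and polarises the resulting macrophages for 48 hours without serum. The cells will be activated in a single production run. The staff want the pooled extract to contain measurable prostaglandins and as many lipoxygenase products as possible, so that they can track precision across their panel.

The marrow origin of these mouse macrophages governs how they should be activated. Protocols written for human or peritoneal cells commonly specify A23187 at 2.5 µM for 15 minutes, but here that treatment can give a sparse extract with minor analytes missing. Sterile-filtered Staphylococcus aureus-conditioned medium generally elicits substantially more cyclooxygenase and 5-, 12- and 15-lipoxygenase products, making it the better starting choice.

1. Secure a single batch. If none is available ready-made, shake a laboratory strain in brain heart infusion broth for 18 hours at 37 °C under biosafety level 2 conditions. Spin at 3,400 × g for 10 minutes and pass the supernatant through a 0.22 µm filter.
2. Change the macrophages, in six-well plates, into 1.5 mL per well of PBS with 1 mM calcium chloride.
3. Add 15 µL conditioned medium (1% v/v) and allow 3 hours at 37 °C. Reserve wells of each phenotype for 1% uninoculated broth, and prepare a stimulus blank without cells.
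4. Collect each supernatant into 3 mL ice-cold methanol containing deuterated standards. Assess the cells' viability and protein content.
5. Keep the samples at −20 °C for over 2 hours, then centrifuge, acidify and extract on C18.
6. Before pooling, divide the protein-normalised amount of each product class by its broth control value. A ratio clearly above one, unexplained by the blank, confirms induction.

This preference rests on limited evidence, and laboratories do not all agree. The two treatments also differ in duration, so the benefit cannot be credited to the stimulus alone. Test a few wells before committing the whole harvest, and titrate dose and time if the response is small or cells are lost. Treatment with IL-4 does not guarantee abundant 12/15-lipoxygenase products, and neither stimulus should be relied upon to supply platelet-activating factor.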